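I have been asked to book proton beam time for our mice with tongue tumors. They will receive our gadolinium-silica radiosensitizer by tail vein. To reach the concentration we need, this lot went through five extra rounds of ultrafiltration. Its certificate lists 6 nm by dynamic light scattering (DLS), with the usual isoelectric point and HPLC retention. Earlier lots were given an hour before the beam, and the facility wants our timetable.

I can't promise that hour yet. The membrane may have let the smallest particles escape, and renal filtration drops steeply around 6–8 nm. DLS weights by diameter to the sixth power, so a 1–2 nm shift could hide behind this certificate. With protons too, sensitizer still in the blood could harm healthy tissue in the beam.

I'll run both lots by Taylor dispersion with ICP-MS detection, fitting Gaussians to separate out fragments. Capillary radius r, mean elution time t and temporal variance σ² give D = r²t/(24σ²). Thermal energy kT and viscosity η then give the diameter, kT/(3πηD).

Whatever that shows, the booking depends on mice, since the size explanation is unproven. I need both lots at treatment dose, with three or more animals each at 1, 4 and 24 hours and 7 days. I'll measure gadolinium in blood, tumor, kidney, liver, spleen and oral mucosa, adding times if clearance falls in a gap. Then I'll request a slot when blood and mucosa have emptied but the tumor is still loaded.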